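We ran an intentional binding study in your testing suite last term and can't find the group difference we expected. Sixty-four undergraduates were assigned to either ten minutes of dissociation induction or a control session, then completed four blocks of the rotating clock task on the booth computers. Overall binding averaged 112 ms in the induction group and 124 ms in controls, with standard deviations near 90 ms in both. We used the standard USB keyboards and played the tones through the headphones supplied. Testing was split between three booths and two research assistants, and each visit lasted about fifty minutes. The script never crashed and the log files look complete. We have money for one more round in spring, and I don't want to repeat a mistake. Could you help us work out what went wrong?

My best bet is that the induction faded before most trials were run, since these effects often subside within minutes.

1. Check any dissociation ratings and plot binding by block, allowing for condition order. An early difference suggests fading. In spring, give two-minute top-ups and brief ratings between blocks.
2. The study could only reliably detect about 63 ms. Your 12 ms difference has a 95% interval of roughly ±45 ms, so a moderate effect remains possible. Test about 50 people in both conditions on separate, counterbalanced days.
3. The groups may never have differed in dissociation. What did controls do? Even watching a neutral nature video alone in dim light can induce detachment and may narrow the binding gap. Pilot the induction against an engaging control first, such as reading a factual article.

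Constant keyboard and audio delays cancel in baseline subtraction, though compare booths and assistants. If dissociation stays elevated in the induction condition alone and binding still matches, report the null.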